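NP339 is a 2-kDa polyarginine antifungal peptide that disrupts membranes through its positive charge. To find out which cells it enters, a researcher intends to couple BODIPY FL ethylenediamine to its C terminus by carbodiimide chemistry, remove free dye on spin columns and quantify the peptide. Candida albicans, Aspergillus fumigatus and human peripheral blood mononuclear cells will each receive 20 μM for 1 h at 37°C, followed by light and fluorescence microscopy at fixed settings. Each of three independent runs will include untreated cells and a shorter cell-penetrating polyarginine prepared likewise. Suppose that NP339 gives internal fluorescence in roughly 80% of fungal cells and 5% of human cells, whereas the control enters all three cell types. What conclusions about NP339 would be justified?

Spin columns may separate a 2-kDa peptide imperfectly from free BODIPY, which could enter cells by itself. However, appreciable free dye should also stain the human cells, and 95% remain negative, so it is an unlikely explanation. The control carries the same label and enters all three cell types, showing that the label does not dictate fungal preference and that uptake into human cells is detectable.

Labelled NP339 therefore preferentially enters both fungi over human mononuclear cells at 20 μM for one hour. This fits selective interaction with fungal envelopes, although the images do not establish whether entry precedes or follows membrane damage.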